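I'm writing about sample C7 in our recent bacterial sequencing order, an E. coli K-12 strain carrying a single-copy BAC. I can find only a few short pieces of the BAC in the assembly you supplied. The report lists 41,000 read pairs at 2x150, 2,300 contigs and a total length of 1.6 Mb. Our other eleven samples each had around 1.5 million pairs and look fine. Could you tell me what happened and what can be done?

C7 received far too few reads to assemble. Its 41,000 pairs give at most 2.7x coverage, against roughly 100x for your other samples. A single-copy BAC would be as fragmented as the chromosome, so this result doesn't suggest anything is wrong with your construct.

The likeliest cause is under-representation in the pool or a poor library preparation. The next steps are:

1. We should check C7's DNA and library QC, and the unassigned reads in case an index error left recoverable data.
2. If the library is sound, it can be resequenced to about 1.5 million pairs.
3. Otherwise it needs remaking, possibly with fresh DNA from a culture grown under BAC selection.

Please send your order number and BAC reference sequence so we can arrange the repeat. If the insert is repetitive, long reads would verify it better.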